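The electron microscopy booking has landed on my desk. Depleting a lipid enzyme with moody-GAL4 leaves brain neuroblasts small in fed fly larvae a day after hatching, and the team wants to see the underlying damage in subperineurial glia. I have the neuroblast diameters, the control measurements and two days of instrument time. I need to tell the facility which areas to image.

These diameters reflect knockdown in every cell the driver reaches, which here probably includes nearly half of neuropil glia. Imaging only the surface could miss the responsible cells.

That estimate is lightly supported, so I will first drive nuclear RFP in identically reared, age-matched larvae. Across whole hemispheres, I will classify Repo-stained nuclei by position and shape, then divide labeled by total nuclei for each subtype. If neuropil glia are substantially labeled, I will request the neuropil border too. Both populations remain candidates until a more selective knockdown separates them.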